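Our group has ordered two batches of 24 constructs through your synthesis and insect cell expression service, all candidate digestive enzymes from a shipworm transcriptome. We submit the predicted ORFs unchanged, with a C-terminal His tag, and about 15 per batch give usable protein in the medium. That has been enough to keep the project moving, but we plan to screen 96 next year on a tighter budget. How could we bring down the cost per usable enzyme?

Your best saving is probably to screen the sequences before synthesis. Fifteen of 24 is a respectable yield, but unchanged transcriptome ORFs often include avoidable failures. Start by comparing your roughly 18 failures with the successes, then apply whichever changes fit:

- Drop or repair truly truncated ORFs, checking start sites, catalytic domains and read support.
- Look for starts placed too far upstream, in both complete and partial ORFs. The extra residues can make a signal peptide resemble a membrane anchor and may impair secretion. If Phobius shows a helix near the N terminus but no signal peptide, trim to the nearest methionine before it and rerun. Accept that start only if a signal peptide appears and homologs begin nearby.
- Then require a signal peptide, and avoid membrane anchors, including GPI signals, which remove a C-terminal tag.
- Separate out bacterial symbiont genes, which may be cheaper to express in E. coli.
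- Order one representative per cluster at about 90 to 95% identity, favouring those abundant in digestive tissue.
- Codon optimise, and try a melittin or gp67 leader on about six previous failures and two successes before changing all 96.

An anti-His blot of cells and medium from the failures would guide that pilot. Protein retained in cells points to secretion or folding trouble, while none anywhere suggests poor expression or tag loss.

Request a quote for a plate-scale screen at 2 to 4 mL, with scale-up of positives only, and ask whether two rounds of 48 could share volume pricing. At the same construct price, raising success to 80% would cut cost per enzyme by about 22%, so redesign only pays if it adds less than about 28% per construct.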